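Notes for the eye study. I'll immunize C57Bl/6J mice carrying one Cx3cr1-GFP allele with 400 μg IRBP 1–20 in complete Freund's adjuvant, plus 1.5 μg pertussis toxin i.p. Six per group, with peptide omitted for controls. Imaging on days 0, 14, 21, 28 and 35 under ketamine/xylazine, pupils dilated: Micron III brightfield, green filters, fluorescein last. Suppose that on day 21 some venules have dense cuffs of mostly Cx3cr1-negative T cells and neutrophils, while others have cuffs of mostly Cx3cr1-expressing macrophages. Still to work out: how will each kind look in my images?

Your two channels report different things. Brightfield shows light scattered by packed cells, whatever their lineage, whereas the green channel mainly shows Cx3cr1-driven GFP.

The main concern is that a dense unlabelled cuff could autofluoresce and pass for a labelled one. Neither day 0 nor the peptide-free controls would cancel this, because they lack cuffs as well as recruited GFP cells. However, leukocyte autofluorescence would have to approach the brightness of a reporter strong enough to show single microglia in vivo. That is unlikely at exposures that leave GFP unsaturated, although automatic gain could exaggerate a faint glow. Fluorescein could swamp the distinction, but you give it last, and a week is ample for clearance.

Cuffs and controls also differ in their resident cells, since microglia and perivascular macrophages gather at inflamed vessels. These will add some green to a mostly negative cuff, but a minority of labelled cells should look patchy beside a sleeve packed with them.

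On day 21, expect both kinds to appear as whitish sheathing along venules in brightfield, with no reliable way to tell them apart. Under the green filters, macrophage-rich cuffs will be bright perivascular sleeves or clusters, while the T cell and neutrophil cuffs will be dim, with scattered green cells. Either may leak fluorescein, and that image will not identify the cells. Keep exposure and gain fixed and compare paired images of each vessel, because GFP alone will understate the mostly negative cuffs.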